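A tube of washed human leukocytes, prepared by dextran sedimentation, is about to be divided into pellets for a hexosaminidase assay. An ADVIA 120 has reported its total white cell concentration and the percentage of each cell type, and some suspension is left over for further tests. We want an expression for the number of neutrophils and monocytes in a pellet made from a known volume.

Let the true neutrophil and monocyte fractions be n and m. Isolation releases myeloperoxidase, so a proportion f of neutrophils stains weakly enough to enter the monocyte gate. The analyser therefore reports n(1 − f) and m + fn. Because n is usually much larger than m, even a small f badly inflates monocytes. Because f is unknown, these readings cannot be corrected.

The baso channel's concentration, C, depends on nuclei and is independent of f. Keep C, and measure n and m by stained cytospin or lineage-marker flow cytometry. A volume V then contains CVn neutrophils and CVm monocytes.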